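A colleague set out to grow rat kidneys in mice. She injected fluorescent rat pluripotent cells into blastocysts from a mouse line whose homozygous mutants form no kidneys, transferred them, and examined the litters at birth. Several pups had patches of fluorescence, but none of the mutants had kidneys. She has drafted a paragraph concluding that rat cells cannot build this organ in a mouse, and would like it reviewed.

That conclusion may mistake the death of rescued embryos for failure to rescue. Rat cells form kidneys only when they make up roughly 30–40% of the tail or more, and such embryos appear not to survive beyond E14.5. Repeat the experiment, collecting at E13.5. Genotype each host, measure tail chimerism by flow cytometry, and plot kidney number against it. The threshold rests on little evidence, so locate your own. If no mutants reach that range, absent kidneys are inconclusive. For later differentiation, culture the kidneys on filters for five to seven days.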